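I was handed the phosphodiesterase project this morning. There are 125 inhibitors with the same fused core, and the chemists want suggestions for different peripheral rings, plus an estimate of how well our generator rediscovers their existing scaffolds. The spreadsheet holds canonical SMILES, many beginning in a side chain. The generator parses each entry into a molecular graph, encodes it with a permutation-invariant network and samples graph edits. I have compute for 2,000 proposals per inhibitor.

Do these strings need any preparation beyond the normal clean-up? They would if I were using a left-to-right SMILES model trained on randomised, aligned pairs. Those seem to copy whatever comes first and modify the rest, so a leading side chain could survive at the core's expense. I would then write the core at the front.

Our generator, however, works on the graph, and its encoding is independent of atom numbering. Every spelling of an inhibitor gives it the same information. Shuffling atoms would gain nothing, and there is no output string whose prefix I could force. I'll use the spreadsheet as supplied.

I'll check that every entry parses, request 2,000 proposals each, remove invalid molecules and extract Bemis–Murcko scaffolds. For each inhibitor, I'll divide the distinct known scaffolds recovered by the total known, leaving its own out of both numbers. The chemists will get the mean, a separate pooled figure and the fraction of proposals that retain the core. I'll draw their shortlist from that last group.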